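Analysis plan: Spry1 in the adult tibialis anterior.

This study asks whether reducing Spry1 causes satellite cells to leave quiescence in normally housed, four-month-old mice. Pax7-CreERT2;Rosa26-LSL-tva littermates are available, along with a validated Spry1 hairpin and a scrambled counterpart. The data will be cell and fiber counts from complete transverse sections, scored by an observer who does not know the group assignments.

Delivery. Beginning three days after tamoxifen, mice will receive three daily tail-vein doses of concentrated RCASBP(A) encoding CMV-mCherry and the assigned U6-shRNA. Repeated dosing can yield adequate labeling despite this vector's bias toward proliferating cells. We will omit preparatory injury because it would activate both groups.

Outcomes. Muscle collected three weeks after the final injection will be fixed immediately and imaged for mCherry, laminin, and Pax7 or MyoD. Treating each mouse as one replicate, we will compare the MyoD+ percentage of labeled single cells and the activation index (mCherry+ fibers / mCherry+ single cells). Increases will indicate loss of quiescence among transduced cells. Total Pax7 counts are unsuitable because they may not move.

Validity. Labeled control cells should be over 95% Pax7+ and under 5% MyoD+. Fibers should be negative in a subset sampled at 72 hours.

Feasibility. Because this approach has not worked uniformly across labs, a pilot will determine the fraction of Pax7+ cells labeled and guide dose and section number. TVA-negative recipients will define background, and concurrent EdU will assess selection for dividing cells.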